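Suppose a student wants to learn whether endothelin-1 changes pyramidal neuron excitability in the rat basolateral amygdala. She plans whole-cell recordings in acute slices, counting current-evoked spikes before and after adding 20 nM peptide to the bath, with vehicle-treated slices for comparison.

Start at 200 pM, and check the response in rats.

1. Why so low? In male mouse basolateral amygdala, 200 pM trims firing, whereas 1 nM abolishes it and, less certainly, constricts vessels and destabilizes recordings. Rats may differ.

2. Would vehicle validate silence at 20 nM? No. Vehicle doesn't constrict vessels, so vascular disturbance would remain possible.

3. What justifies going higher? She should pilot 200 pM and then 1 nM, following vessel diameter, resting potential, and input and series resistance. She should escalate only with still tissue, healthy cells and any lost spikes restored by stronger current or washout.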